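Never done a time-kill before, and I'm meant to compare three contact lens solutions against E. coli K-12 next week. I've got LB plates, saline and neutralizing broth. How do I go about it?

Add about 10⁶ CFU/mL of washed cells to each solution, neutralize samples at set times, and count survivors against a saline control.

- Grow K-12 overnight, or take fresh growth from an LB plate. Wash in saline and adjust to an OD600 of about 0.1 to 0.2, roughly 10⁸ CFU/mL. Washing matters because leftover medium weakens disinfectants.
- Add 100 µL to 10 mL of each solution and to 10 mL of saline, mix and hold at room temperature. Stagger the starts by a couple of minutes.
- Sample the saline immediately for your starting count. Sample all tubes at 15 minutes and 1, 2, 4 and 6 hours, making sure you include each label's soak time.
- Each time, mix, transfer 100 µL into 900 µL of neutralizing broth and leave for 10 minutes.
- Make three further tenfold dilutions in saline. Spread 100 µL of the neutralized sample and each dilution in duplicate, and incubate at 37 °C overnight, checking again at 48 hours for injured cells.
- Count plates with about 30 to 300 colonies where possible, and plot log CFU/mL against time. Log reduction is the starting log count minus the surviving log count. Report empty plates as below the detection limit, here 100 CFU/mL for a single plate.

Check the neutralizer beforehand with each product. Mix one part solution with nine parts broth, add about 1,000 CFU/mL, wait 30 minutes and plate 100 µL. Counts should be at least about 70% of a saline control. If they're lower, try a 1:100 quench, which raises your detection limit tenfold.

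Do one pilot, then three runs from separate cultures. K-12 may die quickly, so if the first samples are blank, switch to 1, 2, 5 and 10 minutes. The pilot also shows which dilutions you can skip, saving a lot of plates. If any product is peroxide-based, you'll need catalase in the neutralizer.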